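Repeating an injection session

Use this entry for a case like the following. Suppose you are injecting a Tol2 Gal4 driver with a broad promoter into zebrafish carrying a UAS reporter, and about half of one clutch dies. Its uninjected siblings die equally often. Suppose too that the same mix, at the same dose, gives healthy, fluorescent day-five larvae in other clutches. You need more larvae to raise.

The uninjected siblings are dying at the same rate, and they never received the driver. That identifies a poor clutch. Driver lethality is a real concern with Gal4-VPR expressed from the ubiquitin B promoter through Tol2, where essentially all injected embryos die and QF-VPR is the answer. Your mix, however, gives larvae that both express and thrive.

1. Set up several pairs with a record of good eggs, so that you have a choice of clutches.
2. Discard clutches with many opaque or irregular eggs, since they tend to survive poorly however they are treated.
3. Calibrate the drop and inject the same mix at the one-cell stage. This dose already gives activity and survival.
4. Keep uninjected siblings from each clutch, because they reveal its background losses.
5. Hold embryos at low density in fresh medium at 28.5°C, removing dead ones daily to prevent fouling.
6. Select healthy, reporter-positive larvae on day five, as these are your candidate founders.

Keep the construct and inject more embryos from a good clutch.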